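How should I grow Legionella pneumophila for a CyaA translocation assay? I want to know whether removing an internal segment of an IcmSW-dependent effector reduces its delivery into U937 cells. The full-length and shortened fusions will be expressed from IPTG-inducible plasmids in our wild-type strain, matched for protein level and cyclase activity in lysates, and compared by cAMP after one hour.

With any deletion, ask whether it also takes out shared machinery, because a general failure can pass for a specific requirement. There is a well-established example close to your experiment. Bacteria lacking the adaptor IcmS degrade the coupling protein DotL on reaching stationary phase, and then export even adaptor-independent effectors poorly. Those mutants need about 2.5 hours of induction from early exponential phase and a late exponential harvest.

That breakdown requires the bacteria to lack the adaptor, though. Your deletion is in the cargo, and both fusions sit in wild-type cells with IcmS present, so the trigger for DotL loss is absent.

Grow them the conventional way. Induce both cultures, take them at the same motile, post-exponential stage, wash, and spin equal numbers onto the cells. Subtract the background from a secretion-deficient control and compare the two signals.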